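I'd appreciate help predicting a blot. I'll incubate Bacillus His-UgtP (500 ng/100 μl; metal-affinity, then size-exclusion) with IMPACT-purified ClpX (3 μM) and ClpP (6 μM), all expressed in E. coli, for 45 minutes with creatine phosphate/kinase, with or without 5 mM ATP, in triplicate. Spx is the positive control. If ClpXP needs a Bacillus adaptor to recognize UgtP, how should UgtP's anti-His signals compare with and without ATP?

ATP lets ClpX unfold a substrate and feed it into ClpP, but only after recognition. Your proteins were all made in E. coli, so a required Bacillus adaptor will be absent.

A carried-over ATP-dependent protease, such as Lon, could in principle remove UgtP and mimic ClpXP activity. It would have to survive purification, recognize UgtP and destroy an appreciable fraction within 45 minutes. UgtP has passed through two purification steps, and the Clp proteins through chitin binding and intein cleavage, so that much contaminating activity is unlikely. Inactive ClpXP could also give a misleadingly stable band, but Spx checks this because ClpXP can degrade it without an adaptor. With UgtP at roughly 0.1 μM and ATP being regenerated, neither enzyme nor fuel should be limiting.

Expect essentially equal full-length UgtP anti-His signals with and without ATP, both near the input level, while Spx falls only with ATP. That would be consistent with an adaptor requirement, although it would not by itself prove one.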